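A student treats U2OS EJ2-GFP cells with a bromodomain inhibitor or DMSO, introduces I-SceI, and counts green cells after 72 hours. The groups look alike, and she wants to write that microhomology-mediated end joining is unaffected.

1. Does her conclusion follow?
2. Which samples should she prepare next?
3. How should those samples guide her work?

1. It does not follow yet. The inhibitor might produce GFP independently of I-SceI, replacing the signal lost through inhibited repair.

2. She needs inhibitor and DMSO samples lacking I-SceI, with the original dose and timing. How often drugs raise background is unknown, so every drug and reporter pairing needs testing.

3. Equal backgrounds support her comparison. An appreciable increase confounds it, and subtraction is only approximate because the signals may not add. She should then remeasure using pre-cut, non-replicating plasmids alongside intact controls, remembering that plasmids lack native chromatin.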